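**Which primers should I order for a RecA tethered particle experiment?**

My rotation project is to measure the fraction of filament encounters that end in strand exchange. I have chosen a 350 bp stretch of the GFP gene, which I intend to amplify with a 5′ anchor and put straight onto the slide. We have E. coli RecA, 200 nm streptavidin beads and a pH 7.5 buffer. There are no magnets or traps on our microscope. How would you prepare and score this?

Order an extra, nested primer pair so that your target has 35–40 single-stranded nucleotides at each end. The plain amplicon would give you almost no exchange at pH 7.5 in this setup, even though it can react in bulk. Exposed ends probably help the filament invade, and should turn one or two encounters in ten into stable tethers.

1. Design a 350-nucleotide strand with a 5′ anchor, complementary to the whole invader. Place the nested primers to give a 274-nucleotide outgoing strand that leaves 38 nucleotides open on each side.
2. Run separate PCRs for the anchored, outgoing and invading strands. Use a 5′-phosphorylated primer for whichever strand you want to discard, then remove it with lambda exonuclease.
3. Gel-purify all three. Anneal the anchored and outgoing strands, and cut the hybrid from another gel. Otherwise, naked anchor strands could tether beads with no exchange.
4. Couple the invader to beads through a 5′ biotin. Assemble filaments in 2 µM RecA and 2 mM ATP with ATP regeneration at pH 7.5.
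5. Film for 15 minutes, then wash. Your efficiency is the number of remaining tethers divided by all encounters over 200 ms. It is not the fraction of targets converted.
6. Compare each tether's motion with a 350 bp duplex standard. Only the matches, about two in three, count as products.
7. Run controls without RecA, with unrelated DNA and with ADP, expecting no more than a few percent. Separately, put beads on the outgoing strand and check that their release exceeds control levels.

For planning, use fields = desired products / (encounters per field × 0.15 × 0.65). Substitute your own fractions early, as the evidence is sparse and tail length has not been optimized.

Be aware that exchange might start by annealing at the tails. If you later need to study initiation inside intact duplex, use the blunt amplicon at pH 6.5 and collect about threefold more encounters.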